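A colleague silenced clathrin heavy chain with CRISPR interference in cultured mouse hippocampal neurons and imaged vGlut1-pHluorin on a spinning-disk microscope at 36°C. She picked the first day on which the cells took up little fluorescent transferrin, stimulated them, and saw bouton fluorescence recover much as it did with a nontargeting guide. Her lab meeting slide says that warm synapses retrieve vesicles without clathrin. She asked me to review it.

The slide needs a measurement of how much clathrin remains. Transferrin uptake is largely lost with about a quarter left, while retrieval can stay nearly normal until it collapses at about an eighth, even in warm cells. By choosing the first day her control failed, she may have landed between those levels.

She should follow the silencing to at least 90% loss, adding a second guide if necessary and sampling daily from about 70% loss. Each day, she should divide background-subtracted somatic clathrin staining in transfected neurons by that in untransfected neighbors and run both assays. Retrieval is the initial decay slope of (F − baseline)/(peak − baseline), in percent per second. Plotting each assay against residual clathrin will show where it fails.

Any block should reverse with guide-resistant wild-type clathrin, leave other endocytic proteins unchanged, and leave fluorescence that external acid quenches. Without a block, she can claim only tolerance of the depletion reached. Results differ between labs, so her own plot must establish where these thresholds lie.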